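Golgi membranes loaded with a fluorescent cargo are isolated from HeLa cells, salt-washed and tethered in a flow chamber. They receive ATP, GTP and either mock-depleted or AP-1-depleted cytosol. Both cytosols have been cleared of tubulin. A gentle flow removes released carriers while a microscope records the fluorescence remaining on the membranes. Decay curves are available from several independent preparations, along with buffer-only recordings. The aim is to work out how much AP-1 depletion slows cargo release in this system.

The natural first move is to fit an exponential to each curve and compare the time constants. Deriving the curve shows when that is justified.

Let N be the releasable cargo on the membranes. Suppose it leaves in ordinary carriers with rate constant k, and in microtubule-dependent tubules with rate constant b. With no new cargo arriving,

dN/dt = −(k + b)N.

Fluorescence is proportional to N, plus a constant contribution from cargo that stays, so

F(t) = A·exp(−t/τ) + C, with τ = 1/(k + b).

The curve reveals only the sum of the rates. In living mammalian cells lacking AP-1 or BIG1/2, apparently unsorted tubules can keep that sum high while k falls. This is why such cells must be compared with and without nocodazole, and their carriers examined.

Here the membranes are washed and the cytosol contains no tubulin. No microtubules can form, so b is zero and τ = 1/k. Nocodazole would have nothing to remove, and the direct comparison is valid.

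1. Subtract background from each recording and normalize it to its starting intensity.
2. Use the buffer-only recordings to correct for bleaching and cytosol-independent loss. Exclude membranes that detach.
3. Fit the equation from the moment cytosol is added. No arrival correction is needed, because no ER is supplying cargo.
4. Inspect the residuals and compare the plateaus. If a curve does not decline, report the fraction retained instead of τ.
5. For each preparation, calculate R = τ(depleted)/τ(mock). Provided the releasable fractions are similar, the fractional loss of release rate is 1 − 1/R, so a doubled time constant means a halved rate.
6. Report the estimate with its uncertainty across preparations, and confirm the extent of depletion by immunoblot.

The result measures how strongly release in this chamber depends on AP-1.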